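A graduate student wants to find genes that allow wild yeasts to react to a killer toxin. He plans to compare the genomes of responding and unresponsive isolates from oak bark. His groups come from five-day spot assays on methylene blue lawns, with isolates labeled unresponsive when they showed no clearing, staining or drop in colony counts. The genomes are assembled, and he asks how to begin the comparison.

Begin by rechecking the labels, since the gene comparison inherits their errors. Each negative came from three measures of inhibition or death. Cells that survive and elongate escape all three, so the unresponsive group may contain responders, blurring any genetic difference.

Retest that group against the producer and its toxin-cured derivative. Watch for late, white, raised halos, using a known halo-forming pair to judge the uncertain timing. Count elongated relative to normal cells near both spots and in distant lawn. Classify isolates with producer-specific elongation as morphological responders, and only then compare genomes.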